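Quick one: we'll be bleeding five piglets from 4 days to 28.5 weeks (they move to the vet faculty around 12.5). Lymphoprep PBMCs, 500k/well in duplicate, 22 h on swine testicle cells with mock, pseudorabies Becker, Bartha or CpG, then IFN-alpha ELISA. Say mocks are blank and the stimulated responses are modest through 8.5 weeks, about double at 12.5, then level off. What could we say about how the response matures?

The interferon in this assay comes mainly from plasmacytoid dendritic cells, a rare fraction of the PBMCs. They must survive the journey from the pig, band on Lymphoprep and secrete into the well, where some interferon is consumed before the ELISA. Losses at the final steps should be similar at each age if the monolayers and standards are consistent. Blank mocks argue against spontaneous production, and a parallel rise with CpG argues against a change peculiar to virus stocks or infection of the testicle cells.

The move coincides with the rise, so transport and rehousing need considering. They would have to double the response and hold it there for 16 weeks. Transport stress lasts days, and glucocorticoids generally suppress these cells, so it fits poorly in both direction and duration. An infection acquired on arrival should also give a more transient, uneven effect. Lasting priming by the new environment cannot be formally excluded in one cohort, but it is less likely than development over this period.

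Cell recovery matters more to the wording. A fixed 500,000 PBMCs can contain different numbers of plasmacytoid cells as blood composition changes, and a twofold shift is plausible. That would still be a real change in the population's capacity, although it would not show that each cell makes more. Long delays before isolation could also reduce output, so the time from bleeding to plating should be kept similar at both sites.

The reasonable reading is that these piglets can respond to both virus strains and CpG from 4 days of age, and that output per PBMC roughly doubles between 8.5 and 12.5 weeks, then remains stable through 28.5 weeks. Maturation is the likeliest explanation, with the move noted as a limitation. The sampling does not show whether the rise is abrupt or gradual, and counting plasmacytoid cells would distinguish greater abundance from greater output per cell.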